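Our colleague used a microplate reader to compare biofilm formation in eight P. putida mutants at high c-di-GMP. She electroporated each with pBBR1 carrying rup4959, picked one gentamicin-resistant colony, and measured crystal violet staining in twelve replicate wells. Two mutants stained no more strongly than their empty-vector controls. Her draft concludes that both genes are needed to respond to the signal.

Rebuild the strains by triparental mating before drawing that conclusion. Electroporation is reported to rearrange this kind of construct, while conjugation left it intact. A resistant clone with a dead cyclase would stain just like the empty-vector control, and twelve wells from one colony would all share the defect.

Combine washed recipient, E. coli donor and pRK600 helper cells on a filter on LB agar overnight at 30°C, including wild-type and vector controls. Recover exconjugants on nitrofurantoin (100 µg/mL) with gentamicin (50–100 µg/mL). Before filling any wells, streak at least 50 per strain, tally their morphologies under magnification after 48 hours at 30°C, and take every type into the assay.

The warning rests on limited observations from one group, so test the two original clones directly. Sequence their whole plasmids against the stock. Cure both by growth without selection, confirm the loss by extraction, then mate again and assess another 50. Restored wrinkling and staining would implicate the old plasmid. A lasting defect still needs complementation before either gene is named.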